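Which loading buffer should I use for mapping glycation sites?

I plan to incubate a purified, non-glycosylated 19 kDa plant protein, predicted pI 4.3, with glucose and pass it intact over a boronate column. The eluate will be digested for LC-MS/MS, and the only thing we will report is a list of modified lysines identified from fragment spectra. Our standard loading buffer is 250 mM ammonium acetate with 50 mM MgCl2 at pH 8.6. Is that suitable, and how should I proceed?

Yes, your standard buffer suits this job.

Buffer strength becomes a concern when the bound area of a protein like yours is reported as percent glycation. For at least one small, acidic, non-glycosylated protein, 250 mM ammonium acetate or added magnesium enlarges the bound peak of unstressed material, probably by retaining unglycated molecules. You never use that area, though. Each site will be assigned from fragment masses, and any unglycated protein that comes along just contributes unmodified peptides.

1. Desalt the incubated protein into loading buffer. This removes free glucose, which can compete for the boronate groups.
2. Equilibrate the column in the same buffer, load the sample, and wash until the absorbance at 280 nm returns to baseline.
3. Elute with 400 mM sorbitol in loading buffer and collect the peak. Afterwards, clean the column with 100 mM acetic acid and re-equilibrate it.
4. Exchange the eluate into digestion buffer to remove sorbitol and magnesium. Reduce and alkylate if the protein has cysteines.
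5. Digest with trypsin. Glycation hinders cleavage at the modified lysine, and acidic proteins may have few tryptic sites anyway, so a separate Glu-C digest can improve coverage.
6. Acquire tandem spectra, using electron-transfer fragmentation if you have it, since that tends to preserve the sugar adduct. With collisional fragmentation, expect neutral losses from the sugar.
7. Search for a variable +162.053 Da modification on lysine and the protein N-terminus, allowing extra missed cleavages. Accept a site when the fragment ions place the added mass on that residue.

Processing some unincubated protein alongside will show which sites were detectable before you added glucose. Go ahead with 250 mM ammonium acetate and magnesium, and build your list from the spectra.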